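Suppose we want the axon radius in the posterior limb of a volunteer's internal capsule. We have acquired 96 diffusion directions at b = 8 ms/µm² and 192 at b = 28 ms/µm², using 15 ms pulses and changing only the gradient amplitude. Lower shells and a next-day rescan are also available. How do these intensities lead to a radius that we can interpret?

Assume only coherent axons contribute. For pulse duration δ ≫ r²/D₀, transverse attenuation is exp(−κr⁴), where κ = 7γ²G²δ/(48D₀), γ is the gyromagnetic ratio, G is gradient amplitude and D₀ ≈ 2.5 µm²/ms. Axial motion contributes exp(−bD∥cos²θ), with D∥ fitted from the lower shells.

Projecting onto harmonics of orders zero and two gives the spherical mean and spherical variance at high b:

SM ∝ exp(−κr⁴)/√b

SV ∝ exp(−κr⁴)(2bD∥ − 3)/b^(3/2).

Thus y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3) decay identically. Dividing one shell by the other eliminates the constants:

r⁴ = ln(y₁/y₂)/(κ₂ − κ₁).

Both routes must therefore return one radius, a prediction that rescanning never tests.

Now add glia. Round somas have no second-order component and vanish from SV. Unevenly oriented processes survive, and the heavy weighting of large radii lets thick ones inflate both estimates, commonly SM more, at every visit. Their importance in vivo remains uncertain.

Accordingly, compare both radii using segment averages with SNR around 100. An offset unexplained by noise, dispersion or plausible diffusivities means neither should be attributed solely to axons.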